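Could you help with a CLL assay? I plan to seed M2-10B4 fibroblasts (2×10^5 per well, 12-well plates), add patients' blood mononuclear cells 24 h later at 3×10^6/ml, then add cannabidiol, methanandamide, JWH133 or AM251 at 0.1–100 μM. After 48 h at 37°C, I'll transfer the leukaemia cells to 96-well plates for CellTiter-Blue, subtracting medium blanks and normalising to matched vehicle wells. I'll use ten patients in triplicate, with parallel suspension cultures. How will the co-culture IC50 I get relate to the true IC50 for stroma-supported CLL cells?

The intended IC50 assumes that stromal support stays intact for 48 hours, yet the fibroblasts receive the drug too. These compounds engage receptors at nanomolar to low micromolar levels, whereas killing typically requires roughly 10–50 μM, where membrane and mitochondrial damage is not specific to leukaemia cells. Cannabidiol in particular is likely to injure fibroblasts in that range. Injury within the first day would leave CLL cells unsupported for the second, while vehicle wells keep their feeders. If support raises survival from roughly 60% to 90%, losing it alone cuts the normalised signal by a third, enough to shift the midpoint substantially.

Drug uptake by stroma works in the opposite direction. In 1 ml, however, the fibroblasts add roughly 0.5 μl of cell volume to a similar volume of lymphocytes, while 10% serum would supply roughly 40 μM albumin to buffer the drug in both formats. This effect is probably smaller.

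Transferred fibroblasts could also reduce resazurin. Even 5% carryover gives only one per 300 leukaemia cells, contributing roughly 3–10% of the signal if each is 10–30 times as active.

The co-culture IC50 will therefore probably underestimate the value for CLL cells with intact support, drifting towards the suspension value wherever feeders are damaged. Similar IC50s would not show that a drug overcomes stromal protection. Run each dilution series on M2-10B4 alone, measuring adherent-layer viability at 24 and 48 hours, and check CLL death by CD19/CD5 and annexin V staining. Only IC50s reached at feeder-sparing concentrations represent stroma-supported cells.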